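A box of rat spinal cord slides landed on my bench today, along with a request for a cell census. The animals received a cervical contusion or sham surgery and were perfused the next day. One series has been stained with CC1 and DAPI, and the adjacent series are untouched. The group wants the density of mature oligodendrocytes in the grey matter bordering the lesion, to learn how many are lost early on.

CC1 can label grey matter neurons near a mouse spinal contusion by 24 hours, while still working in sham grey matter and injured white matter. That rests on slim evidence and isn't established for rats, but these slides are similar enough that I should check. Newly labelled neurons would pad my count and could hide a real loss, and the shams would give no warning.

If f is the neuronal share of CC1-positive cells, only (1 − f) times my raw density can be oligodendrocytes. I'll estimate f by co-staining CC1 and NeuN and scoring individual cells in both groups at matched levels. Since damaged neurons may lose NeuN, I'll also flag big cells with big, pale nuclei.

For the census itself, I'll count only cells with CC1 around a SOX10-positive nucleus, giving one density per rat. White matter gets its own tally, which cannot stand in for grey.

If I can't restain, I'll describe the injured grey matter counts as CC1-positive cells of unknown type, possibly including neurons.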